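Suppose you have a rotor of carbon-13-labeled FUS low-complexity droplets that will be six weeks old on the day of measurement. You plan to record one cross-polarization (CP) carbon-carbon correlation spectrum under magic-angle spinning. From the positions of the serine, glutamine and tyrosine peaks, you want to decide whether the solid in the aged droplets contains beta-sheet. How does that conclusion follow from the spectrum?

CP peaks arise where protein is rigid enough for dipolar couplings to transfer polarization from protons to carbons. A peak's area depends on both amount and transfer efficiency. Its position depends on local structure, with beta-strand geometry moving Cα to lower ppm and Cβ to higher ppm.

Each observed shift is therefore a random-coil value, plus a structural term, plus any referencing offset. Subtracting the coil values and taking the difference cancels the offset:

D = (Cα observed − Cα coil) − (Cβ observed − Cβ coil).

Strand makes the first term negative and the second positive, so D is negative.

Inferring solid from lost mobile signal would need more care. In droplets of one FUS fragment, the mobile-protein INEPT signal strengthens over weeks despite accumulated solid, although labs differ on this and anyone following aging should check their own sample. Your question uses only CP peak positions, and no intensity appears in D.

Calculate D for each residue type, and read clearly negative values as support for beta-sheet in the usual way.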